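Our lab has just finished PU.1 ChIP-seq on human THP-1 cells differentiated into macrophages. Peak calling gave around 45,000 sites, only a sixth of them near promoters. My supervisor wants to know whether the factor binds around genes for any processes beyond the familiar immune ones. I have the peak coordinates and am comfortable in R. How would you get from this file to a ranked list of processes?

Most pipelines pick the closest gene for each site, overlooking targets that enhancers reach over longer distances. That can obscure processes such as RNA metabolism and chromatin organization, which are just the kind you hope to examine.

Build a custom assignment map instead. Within 5 kb of a start site, keep the closest gene. Elsewhere, define enhancers from DNase sites and CAGE data combined across cell types, with promoter windows cut out. Use the intervals as supplied, because enlarging them to 1 kb tends to weaken the results. Attach any gene supported by direct ChIA-PET contact, CAGE coexpression or correlated DNase signal, even if that gives several.

Many PU.1 sites will still have no link. Assign every one of them to the closest start site. This is the decisive step: a missing link often reflects a gap in the catalog, and deleting those sites would forfeit the benefit of adding links.

Finally, rank processes with Poly-Enrich to account for assigned sequence length. Expect a modest overall improvement, and regard single-gene assignments as hypotheses.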